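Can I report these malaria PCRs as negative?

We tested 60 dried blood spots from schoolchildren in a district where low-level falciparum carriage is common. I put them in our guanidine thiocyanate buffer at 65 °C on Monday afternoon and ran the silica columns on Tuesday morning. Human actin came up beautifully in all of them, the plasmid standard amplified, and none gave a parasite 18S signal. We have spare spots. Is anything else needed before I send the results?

Do not report them yet. Heating overnight in that buffer can erase a weak Plasmodium signal while actually improving actin, and your plasmid never went through extraction. Shake the spares at 65 °C for just one hour, then purify straight away. Extract a blank and a spot containing about 2,000 parasites/mL alongside them, and accept negatives only if that spot amplifies for 18S. Evidence for this loss is limited to one laboratory's cultured parasites, but you can check it by giving three weak positive spots each incubation and comparing duplicate parasite Cts.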